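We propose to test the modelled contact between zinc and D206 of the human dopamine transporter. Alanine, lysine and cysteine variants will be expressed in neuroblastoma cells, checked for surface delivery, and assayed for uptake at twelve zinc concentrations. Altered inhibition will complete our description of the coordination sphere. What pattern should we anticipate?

The proposal reads any altered response as evidence of touching, although two of its three variants install a new functional group. Such groups can create interactions as well as break them, even well outside a binding site.

You may find alanine unchanged, with an IC50 near 1 µM, and lysine and cysteine severalfold less sensitive. By your criterion D206 would be a ligand, which is probably wrong. Cryo-EM places it nearly 15 Å from zinc, and even one conformation outweighs a modelled loop. Labs do not all agree, so verify the pattern yourselves.

Please state that a silent alanine will put the contact in doubt, without disproving it, and that modest lysine or cysteine shifts will not lift that doubt. Add matching mutants at D191, which the structure favours, and a background control lacking H193. Make the final assignment depend on that comparison and on both aspartates' distances to zinc in experimental structures.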